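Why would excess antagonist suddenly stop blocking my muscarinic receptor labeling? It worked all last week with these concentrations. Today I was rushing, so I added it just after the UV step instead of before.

Adding the antagonist after the UV step is almost certainly the reason. It blocks labeling by occupying the binding site so that the probe can't get in. Today the probe had the site to itself during irradiation and became covalently attached, and no excess of antagonist can displace it after that.

Repeat with fresh receptor at last week's concentrations. Add the antagonist first and allow about 30 minutes, or whatever worked before, then add the probe, incubate in the dark as usual and irradiate. Run a probe-only sample with matched solvent alongside it, and I'd expect the block to return. Only if it doesn't would I make a fresh antagonist dilution.

Today's samples can't tell you about competition, but keep the data, since they serve as a control showing that the label resists displacement after crosslinking. For rushed days, it helps to put the antagonist in the tubes while you're setting them out.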